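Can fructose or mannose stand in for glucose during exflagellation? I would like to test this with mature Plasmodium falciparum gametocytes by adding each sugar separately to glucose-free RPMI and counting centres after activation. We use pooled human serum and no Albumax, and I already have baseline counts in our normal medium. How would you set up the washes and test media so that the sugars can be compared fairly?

Make a single base medium containing 0.1% human serum (50 µL in 50 mL), and prepare all your wash and activation media from it. That trace supports full exflagellation when glucose is supplied, yet contributes only about 5 µM itself. The half-maximal requirement is near 100 µM, so your sugar-free control should stay inactive.

With 10% serum, every sugar would appear to work, because the serum alone provides enough glucose. With no serum, exflagellation swings between experiments even in plentiful glucose, so you could wrongly reject a usable sugar.

Divide the base into no sugar, glucose, fructose and mannose, using 11.1 mM for each sugar. Wash three times in the matching medium at 37°C, working fast because ATP drops without fuel. Add 100 µM xanthurenic acid at room temperature and count centres after 20 minutes, ignoring cells that merely round up.

Support for this serum level is limited to glucose and one laboratory strain. Check across three or more cultures that your glucose arm matches a control with glucose and 10% serum, and retitrate the serum if it falls short.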